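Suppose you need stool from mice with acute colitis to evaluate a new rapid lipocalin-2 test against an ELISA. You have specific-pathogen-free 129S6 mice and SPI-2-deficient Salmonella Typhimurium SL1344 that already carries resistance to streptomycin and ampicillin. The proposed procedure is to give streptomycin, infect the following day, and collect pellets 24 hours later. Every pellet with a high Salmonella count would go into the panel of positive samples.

**1. Why might this make a poor positive panel?**

High counts establish only colonization. After streptomycin, a SPI-2 mutant can fill the gut while provoking little inflammation, so the supposed positives may contain little lipocalin-2. Ampicillin gives about 100-fold more on day one in C57BL/6 mice, and it outperforms streptomycin in 129S6 mice too.

**2. Does ampicillin work better simply by killing more commensals?**

My best guess is no, and that the kinds of bacteria left behind count for more than the total. The microbiota is certainly involved, since the day-one difference between the drugs is absent in germ-free animals.

**3. How should the samples be produced?**

The strain already resists ampicillin, so gavage each mouse once with 20 mg of the sodium salt in 50 µL sterile water. After 24 hours, collect baseline stool and give 5 × 10^7 CFU by gavage. A day later, plate fresh pellets and run the ELISA on both collections. Accept samples as positives when lipocalin-2 has climbed well past the working threshold of 200 ng/g.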